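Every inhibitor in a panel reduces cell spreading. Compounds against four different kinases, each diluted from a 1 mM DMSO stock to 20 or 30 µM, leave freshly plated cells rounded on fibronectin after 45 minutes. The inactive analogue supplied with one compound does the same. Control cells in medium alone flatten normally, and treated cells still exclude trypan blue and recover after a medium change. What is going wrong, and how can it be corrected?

The likeliest cause is the DMSO. Diluting a 1 mM stock to 20 or 30 µM gives 2 or 3% solvent, enough to hinder spreading reversibly without killing cells. That explains why unrelated compounds and the inactive analogue behave alike, and a control in medium alone cannot reveal it.

To confirm this, plate cells in 0, 0.1, 0.3, 1, 2 and 3% DMSO without any compound and compare them at 45 minutes. If 2 to 3% reproduces the rounding, correct the assay as follows.

1. Make fresh stocks from powder at 20 to 30 mM, solubility permitting, so the same doses deliver 0.1% DMSO. Purchased 10 mM solutions give 0.2 to 0.3%, which many cells tolerate.
2. Match DMSO in every well, including the vehicle control, and keep medium alone as a separate comparison.
3. Titrate each inhibitor, for example at 0.1, 0.3, 1, 3 and 10 µM, since many lose selectivity at 20 to 30 µM. Your existing stocks may suffice for potent compounds, as 1 µM gives 0.1% DMSO.
4. Mix compounds into warm medium before adding cells, to avoid a local burst of solvent, and keep time in suspension equal.
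5. Measure the area of at least 100 cells per condition at 45 and 90 minutes, which separates delayed from blocked spreading.

If cells spread normally in 3% fresh DMSO, suspect the stocks or nonspecific effects of the high doses. Look for precipitate under the microscope, remake the stocks in fresh cell culture grade DMSO, and repeat at lower concentrations.

Some inhibition may remain after the correction, because kinases such as Src and FAK do contribute to spreading. Trust it when it tracks loss of target phosphorylation, is absent with the inactive analogue, and is reproduced by an unrelated inhibitor or knockdown.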